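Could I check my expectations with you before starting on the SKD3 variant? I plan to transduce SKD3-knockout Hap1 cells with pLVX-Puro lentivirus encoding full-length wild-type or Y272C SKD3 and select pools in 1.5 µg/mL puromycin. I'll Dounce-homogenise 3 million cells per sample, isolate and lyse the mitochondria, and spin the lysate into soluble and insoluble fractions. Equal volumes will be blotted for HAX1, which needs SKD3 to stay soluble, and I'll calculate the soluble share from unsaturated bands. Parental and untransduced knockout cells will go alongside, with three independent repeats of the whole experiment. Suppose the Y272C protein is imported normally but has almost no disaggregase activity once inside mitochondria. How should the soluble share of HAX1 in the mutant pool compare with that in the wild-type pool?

The comparison depends on how much working disaggregase each pool has in its intermembrane space. Without SKD3, HAX1 shifts towards the insoluble fraction, and wild-type protein should reverse much of that shift. A variant that arrives normally but is almost inactive should do little, and in a knockout there is no endogenous SKD3 to assist it or for it to inhibit.

The main thing I would consider is transgene dose, since separate transductions can give different expression levels. However, both constructs share a vector and promoter, differ at one codon and pass through the same selection, while pooling averages over integration sites. I would expect a difference of roughly a few-fold at most. To erase the contrast, the wild-type pool would have to express too little to rescue, or the mutant would need a large enough excess to compensate for losing nearly all its activity. Neither is likely. Blotting the same mitochondrial lysates for SKD3 will show whether mature protein levels are comparable and help you attribute poor rescue to the mutation.

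Variable mitochondrial recovery from Dounce homogenisation is also a small concern, because it largely cancels when you calculate the soluble share within each sample. Just resuspend the pellet in the same volume as the supernatant, or correct for the difference, so that equal loading represents equal starting material. Your parental and knockout controls will show the range the assay can resolve.

You should see a clearly lower soluble share of HAX1 in the Y272C pool than in the wild-type pool. The wild-type pool should approach parental cells, while the mutant should sit at or near the untransduced knockout, with much of its HAX1 in the pellet. Residual activity could lift it slightly above the knockout, but I would go ahead as planned.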